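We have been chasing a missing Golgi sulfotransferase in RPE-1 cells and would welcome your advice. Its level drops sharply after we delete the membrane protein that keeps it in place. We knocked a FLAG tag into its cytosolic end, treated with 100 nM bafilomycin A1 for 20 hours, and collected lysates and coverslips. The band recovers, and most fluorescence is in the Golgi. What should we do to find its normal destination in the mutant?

The pump that bafilomycin inhibits acidifies the Golgi as well as lysosomes, so long treatment can preserve a protein upstream of its usual destination. This exit block is inferred from localization and varies among cell lines. Test delivery in yours by collecting lysosomes without bafilomycin.

1. Load wild-type and mutant cultures with dextran-coated magnetite for 24 hours, then chase for another 24.
2. During the chase, give one set of each E64d, leupeptin and pepstatin A, and leave a matching set alone. This pairing matters most, because digestion can push the mutant's lysosomal signal below the wild-type level.
3. Break the cells without detergent and pass the postnuclear supernatant over a magnetic column. Test the captured material for Golgi and endoplasmic reticulum carryover.
4. Probe for FLAG and normalize to a lysosomal membrane marker. Keep the bottom of the blot and take long exposures, since stubs can reveal what staining misses.
5. Costain both sets for FLAG and LAMP1.

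Mutant enrichment with fragments, or enrichment uncovered by the inhibitors, points to lysosomal delivery. Seeing neither leaves the destination unresolved.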